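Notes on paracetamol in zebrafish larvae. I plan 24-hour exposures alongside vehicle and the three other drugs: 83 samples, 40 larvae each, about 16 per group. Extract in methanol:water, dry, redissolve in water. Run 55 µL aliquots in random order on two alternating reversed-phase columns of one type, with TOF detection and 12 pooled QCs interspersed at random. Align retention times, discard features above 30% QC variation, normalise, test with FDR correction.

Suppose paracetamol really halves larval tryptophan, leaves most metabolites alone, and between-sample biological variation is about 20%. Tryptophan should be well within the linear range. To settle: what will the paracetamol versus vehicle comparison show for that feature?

Your workflow is the kind established on urine and plasma, so it relies on samples that dissolve in water, contain comparable amounts of material and share most of their composition. Larvae bring yolk lipid and variable biomass, but pooling 40 evens out size, and extraction followed by redissolving in water leaves much of the protein and lipid behind. Tryptophan is soluble at these levels, is retained on reversed phase and ionises well. Any constant fractional loss cancels in the ratio.

The two columns could give different retention times or responses, either adding noise or getting the feature discarded. However, randomisation should spread both groups and the QCs across them, and alignment handles modest shifts. To breach 30% QC variation on that account alone, the response would have to differ roughly 1.8-fold between columns. For an easy analyte on matched columns feeding one detector, something like 10 to 20% is more plausible. Colouring the QC values by column will expose any larger split.

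Treated larvae also contain paracetamol and its conjugates, which could suppress tryptophan's ionisation or distort normalisation. Hiding the effect would require a nearly twofold bias in the opposite direction, while suppression would only exaggerate the fall and needs close co-elution. With most metabolites unchanged, median or probabilistic quotient normalisation will barely notice a few drug peaks. If you use total signal, exclude those peaks first.

Combining 20% biological variation with a rough 15% analytical variation gives about 25% overall. With 16 per group, the standard error of the natural log ratio is about 0.09, against an effect of 0.69, so t should be around 8.

You should therefore see tryptophan pass the QC filter and come out clearly lower with paracetamol, at about half the vehicle level (roughly 0.4 to 0.6, or a log2 fold change near −1), remaining comfortably significant after FDR correction.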